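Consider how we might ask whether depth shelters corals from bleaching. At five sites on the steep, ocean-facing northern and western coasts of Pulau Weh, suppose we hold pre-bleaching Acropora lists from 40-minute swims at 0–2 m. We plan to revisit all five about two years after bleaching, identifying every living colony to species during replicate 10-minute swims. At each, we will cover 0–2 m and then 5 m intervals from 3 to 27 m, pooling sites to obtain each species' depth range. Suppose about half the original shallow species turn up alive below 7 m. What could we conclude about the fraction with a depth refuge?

Let's draw the slope, with our original species list at the top and the later survivors below. Nothing is applied to these corals or collected from them, so the steps that could distort our answer are the waiting, the swimming and the pooling.

First, we wait two years. Could the deep colonies have arrived after bleaching? Larvae settle, and broken Acropora branches tumble down steep slopes. But to change our fraction much, several species would have to be represented at depth only by such arrivals. Recruits that young are small and usually hard to identify to species, and loose fragments often die. Established deep colonies are much more likely to be survivors.

Next, we compare 10-minute swims with a 40-minute baseline. That sounds unequal, but roughly four deep bands with at least two swims each give us 80 minutes or more per site. These steep coasts also provide deep habitat to search. We will still miss some rare species, which makes our count conservative, but that cannot undo the ones we find.

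Finally, we pool sites, so one deep colony can qualify a whole species. That would matter greatly if we claimed that every reef kept a viable population. It does little harm to the question of which species persist at depth somewhere along these coasts, and revisiting the same five sites keeps the geography matched.

We can reasonably conclude that about half the original shallow Acropora species, and possibly somewhat more, have a potential depth refuge, meaning that they persisted below 7 m after this event. The evidence is strongest for species that have vanished from our repeat 0–2 m swims. The figure counts species with deep survivors. Measuring how much depth reduced colony mortality would require a deep baseline, and whether those survivors will reseed the shallows remains a separate question.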